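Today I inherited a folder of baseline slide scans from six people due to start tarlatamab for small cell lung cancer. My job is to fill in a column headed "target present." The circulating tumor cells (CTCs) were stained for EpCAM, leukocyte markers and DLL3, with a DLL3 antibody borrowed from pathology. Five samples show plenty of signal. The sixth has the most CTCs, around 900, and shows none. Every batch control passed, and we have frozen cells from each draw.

The routine approach is to trust the controls and enter "no," but that assumes the stain and the drug recognize the same part of DLL3. Tarlatamab binds the extracellular domain, and some pathology antibodies bind the cytoplasmic tail. A tumor with a differently spliced tail could lose the signal and remain treatable. Neither control lines nor a large cell count would expose that.

1. I will look up the borrowed antibody's epitope before anything else. If it lies in the tail, the sixth entry becomes "cytoplasmic epitope not detected; extracellular domain untested; drug binding undetermined." I will then seek an antibody matching the drug's site and validate it under our fixation conditions.

2. I will confirm that enrichment was by blood cell depletion and that we counted DLL3-only cells lacking leukocyte markers. Requiring EpCAM could discard most positives. Some frozen cells must be saved for RNA.

3. I will calculate positive CTCs over total CTCs, with healthy donor blood defining background. I cannot carry the tentative 25% threshold over to another antibody without revalidating it.

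4. For the sixth patient, I will stain intact baseline cells for the outer domain. I will amplify and sequence the tail-encoding stretch of the transcript too, alongside a control that stains. An overall expression value would hide any isoform change.

5. I will favor a false negative if surface staining accompanies altered tail splicing. I will favor low expression in this sample if both domains are blank and there is little transcript.

My covering note will explain that low scores usually mean poorer prospects, that the splicing account rests on very little evidence, and that this workup has no clinical validation. It will also say that the original stain alone is no reason to cancel treatment.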